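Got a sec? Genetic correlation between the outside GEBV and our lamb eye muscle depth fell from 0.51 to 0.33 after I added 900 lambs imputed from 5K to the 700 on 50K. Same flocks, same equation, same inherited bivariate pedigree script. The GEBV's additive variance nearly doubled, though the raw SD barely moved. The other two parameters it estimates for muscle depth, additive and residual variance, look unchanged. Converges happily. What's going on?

My bet is that the script fixes the GEBV's residual variance at or near zero, since you don't list it among the estimates. That can work for 50K scores, which are almost perfectly heritable if the genotypes and pedigree are right. Imputation errors don't follow the pedigree so neatly, and with no residual to absorb them, REML can inflate the additive variance even when the raw SD hardly changes. Doubling that variance at the same covariance takes 0.51 to 0.36, which is most of your drop.

- Free the GEBV residual variance, ideally separately for each chip, starting at about 20% of its total variance. Free the residual covariance too where lambs have both values, and fit chip as a fixed effect. If the 50K residual hits zero, fix only that one at a small value, with zero covariance.
- For a quick check, fit the GEBV alone in each group with a free residual. I'd expect heritability near one for the 700 and clearly lower for the 900. Wrong parents and swapped samples also lower it, so check those in any group that falls clearly below one.
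- If the correlation stays low, check the imputation. Mask about 100 of the 50K lambs to 5K, impute with them out of the reference, and compare GEBVs. Agreement much below 0.9 calls for checking allele coding and map build, then adding local sires to the reference.

Meanwhile, quote 0.51 with its SE for 50K lambs only, provided it holds with the residuals freed. Even if the genetic correlation recovers, imputed scores will rank individual lambs less accurately.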